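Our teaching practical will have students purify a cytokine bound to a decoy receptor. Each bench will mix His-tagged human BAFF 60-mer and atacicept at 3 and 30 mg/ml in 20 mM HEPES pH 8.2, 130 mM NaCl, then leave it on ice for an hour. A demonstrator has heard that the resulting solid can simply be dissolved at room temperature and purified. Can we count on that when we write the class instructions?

Yes. Under these conditions the precipitate redissolves and gives intact, coated particles. Nobody has pinned down the yield, so size the class portions from your rehearsal.

1. Spin at 4°C and keep the pellet, because it holds the complex. Save the supernatant until recovery is complete.
2. Add the same buffer at room temperature, since warming reverses the precipitation.
3. Remove the ice buckets, as chilling makes the solid return.
4. Run size exclusion at room temperature to separate out unbound atacicept, and have students collect the early peak.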